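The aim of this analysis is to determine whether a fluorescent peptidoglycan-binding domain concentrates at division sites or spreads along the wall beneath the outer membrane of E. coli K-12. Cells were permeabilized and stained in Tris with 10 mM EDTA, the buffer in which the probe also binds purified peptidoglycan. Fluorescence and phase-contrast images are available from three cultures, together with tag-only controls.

EDTA exposes deeper ligands while disturbing superficial ones, so it can mislead when the question is which native surfaces a probe recognizes. Here the target is peptidoglycan beneath the outer membrane, and the probe binds it in this buffer. Permeabilization is therefore appropriate, and we will analyze the treated cells as collected.

We will select dividing cells with preserved outlines, subtract tag-only background, and divide septal intensity by sidewall intensity. Ratios will be summarized for each culture and reported as localization in permeabilized cells.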